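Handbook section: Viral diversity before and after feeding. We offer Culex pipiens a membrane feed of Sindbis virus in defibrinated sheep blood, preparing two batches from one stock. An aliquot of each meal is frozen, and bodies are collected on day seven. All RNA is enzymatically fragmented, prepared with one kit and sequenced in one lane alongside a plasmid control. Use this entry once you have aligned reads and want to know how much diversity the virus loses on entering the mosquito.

Simply subtracting body diversity from meal diversity can overstate the loss. RNA in blood can acquire damage, probably guanine oxidation, that is read as rare G>U changes (G>T in reads). This can inflate a batch's nucleotide diversity severalfold without any acoustic shearing. Once copied into cDNA, the errors can pass quality, strand-bias and mate-overlap filters.

1. Call variants separately in each sample at matched depth, keeping rare calls. A blanket 2% cutoff could discard most real input variants.
2. Estimate background error from the plasmid. It never touched blood, so a clean result does not clear the meals.
3. Tabulate all twelve substitution types in genome orientation, keeping G>U apart from C>A. For each X>Y, record the variant count and the rate: Y bases at consensus X sites divided by total depth at those sites. Pooling types would blur the signal.
4. **Compare these spectra across both meal batches, the bodies and any blood-free stock.** This decides whether the baseline is usable. Plot calls along the genome, colored by type. Rare, scattered G>U enriched only in meals suggests damage, while an excess everywhere suggests a shared cause such as library preparation. Agreement within a batch is insufficient, because every aliquot may share the bias.
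5. If spectra are comparable, make no correction. If a meal is affected, substitute an unaffected meal from the same stock or sequence the stock, which preserves real G>U variants. Failing that, exclude G>U in the affected frequency range from meals and bodies alike. Flag those calls as uncertain, since some may be real.
6. Recalculate every diversity metric with and without G>U, including those from raw counts. Per-site nucleotide diversity is about 1 − Σp², where p is each allele's frequency. Check whether the batches now agree better and whether the loss persists.

The evidence is limited and oxidation is inferred, so let your own spectra decide whether to filter.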